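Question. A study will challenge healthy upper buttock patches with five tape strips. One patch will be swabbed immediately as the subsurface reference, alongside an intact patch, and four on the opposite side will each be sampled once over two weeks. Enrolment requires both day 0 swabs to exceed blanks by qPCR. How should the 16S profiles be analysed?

Model answer. The reference is taken at the full depth of the disturbance. This causes trouble if the disturbance empties the site, since later samples are then compared with contamination and appear unrecovered.

On the buttock, that can occur at about 15 strips, so a 15-strip wound calls for a separate reference at about 10. Five strips, however, stop within the populated layers. The limit differs between laboratories and needs checking, which the enrolment rule already does. The freshly stripped patch is therefore a valid baseline.

Proceed with the standard analysis. Calculate weighted UniFrac distances from every follow-up to the same person's intact and five-strip references, because individuals differ more than depths do, and report both trajectories.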